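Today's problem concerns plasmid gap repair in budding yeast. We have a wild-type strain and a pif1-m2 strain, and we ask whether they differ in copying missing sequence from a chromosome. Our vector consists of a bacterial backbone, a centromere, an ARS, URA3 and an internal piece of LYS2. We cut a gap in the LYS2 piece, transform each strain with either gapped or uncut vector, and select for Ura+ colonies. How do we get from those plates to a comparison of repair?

Before dividing by an uncut plasmid, ask whether both strains can establish it. There is a known difficulty with pif1-m2: a circle carrying a telomere seed can give no transformants, although it needs no repair. The repeats are the likely cause, though that has not been tested directly. Now read through the parts of our vector. None of them is telomeric. This is an ordinary centromeric plasmid, and such plasmids do transform pif1-m2. The uncut vector is the right control, and we proceed in the standard way.

First, make competent cells of each strain and divide each preparation in two. Give one portion 100 ng of gapped vector and the other 100 ng of uncut vector. Sharing a preparation matters because competence varies from batch to batch.

Second, spread the cells on medium lacking uracil, using dilutions that gave countable plates in a pilot. Write down what fraction of each transformation went onto the plate.

Third, look at the raw counts from the uncut vector. If a preparation has barely transformed, check the cells and the selection, and repeat it.

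Fourth, divide each count by its plated fraction. If you plated a tenth, you multiply by ten. Then divide the corrected gapped count by the corrected uncut count. Competence contributes to both numbers, so it cancels, leaving the yield of repaired plasmids.

Fifth, check a sample of colonies by PCR across the gap, with one primer in the vector backbone. A plasmid can also close by end joining, so multiply the yield by the proportion that truly regained the missing sequence.

Finally, do at least three independent experiments, and express the mutant's value relative to wild type from the same day. Report the mean and the spread. A ratio reliably below one tells you that the mutant recovers gap-repaired plasmids less efficiently.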